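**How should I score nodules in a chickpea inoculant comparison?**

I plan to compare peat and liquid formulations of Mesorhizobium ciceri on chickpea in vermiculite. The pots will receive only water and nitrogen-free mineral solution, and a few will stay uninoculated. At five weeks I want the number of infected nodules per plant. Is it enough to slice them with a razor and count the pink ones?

**Best answer**

Most people would reach for the razor and count pink centres, and for your pots that is the right choice.

Colour becomes misleading when chickpea is watered with the synthetic cytokinin benzylaminopurine (BAP). That treatment induces pseudonodules without any rhizobial infection, and, judged by eye, their centres turn pink as they mature. Such plants need stained sections to show which structures are infected. Yours will get inoculant, minerals and water, with no cytokinin, so a pink interior remains a useful guide.

Wash each root system over a sieve to catch anything that drops off. Count all the nodules, halve them while fresh and record how many are pink, keeping a separate tally for each plant. Use the same lighting throughout, and have someone code the pots so that you don't know the formulation as you score. Look over the uninoculated roots too, since nodules there would suggest stray rhizobia.

Go ahead and compare the two formulations by pink nodules per plant.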